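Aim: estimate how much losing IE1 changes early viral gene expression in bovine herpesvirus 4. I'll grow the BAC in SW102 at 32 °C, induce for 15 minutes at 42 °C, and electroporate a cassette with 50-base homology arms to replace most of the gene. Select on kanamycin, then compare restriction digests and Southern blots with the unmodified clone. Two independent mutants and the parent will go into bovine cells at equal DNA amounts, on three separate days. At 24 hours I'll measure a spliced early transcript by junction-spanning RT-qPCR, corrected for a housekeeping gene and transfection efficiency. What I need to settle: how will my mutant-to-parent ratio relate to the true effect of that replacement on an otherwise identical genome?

The main way your ratio could depart from the true effect is an unintended change acquired during recombineering. Herpesvirus BACs contain repeats that can recombine during Red induction, and digests miss point mutations. However, the induction is brief, your digests and blots should reveal substantial rearrangements, and a hidden change would have to affect this transcript similarly in both independent mutants to mislead you. That is unlikely.

Large BACs also vary in how much intact DNA each preparation contains. Your transfection correction handles delivery differences, though a separate reporter would not reveal shearing. With comparably prepared, intact DNA, I would expect modest scatter rather than a consistent bias.

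The cassette could influence neighbouring genes, but that is part of the replacement whose effect you are estimating. It matters only if you attribute everything specifically to loss of IE1 protein. Meanwhile, the junction-spanning assay should exclude input BAC DNA.

If the two mutants agree, your ratio should be a fair estimate of the replacement's true effect on that transcript at 24 hours, within experimental error and with no expected systematic inflation or shrinkage. I would proceed as planned.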